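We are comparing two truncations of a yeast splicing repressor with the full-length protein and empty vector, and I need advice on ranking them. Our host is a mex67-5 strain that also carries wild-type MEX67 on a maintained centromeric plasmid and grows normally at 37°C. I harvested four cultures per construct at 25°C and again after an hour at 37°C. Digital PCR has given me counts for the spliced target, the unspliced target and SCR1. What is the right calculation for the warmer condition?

Compare each construct with empty vector from the same temperature and time, using 1 − S(construct)/S(empty vector). Here S is the spliced target concentration divided by the SCR1 concentration, after correcting for dilution. Matching the samples accounts for the shared effect of heat.

The mex67-5 allele would complicate this if it were your only source of Mex67. Warming would then trap mRNA, and nuclear exosome degradation could drain the control until all constructs looked similar. That calls for deleting RRP6 and sampling while spliced RNA is still ample. Findings on this are limited and differ across labs, so check for recovery of the control if you ever try it.

Your wild-type MEX67 plasmid keeps export working, so keep the strain and use your counts. Make sure the wells are unsaturated and clearly above the blanks. Calculate repression for each replicate, then rank the means with confidence intervals, using the full-length protein as the benchmark. Show the 25°C values alongside them, and report normalised unspliced RNA separately.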